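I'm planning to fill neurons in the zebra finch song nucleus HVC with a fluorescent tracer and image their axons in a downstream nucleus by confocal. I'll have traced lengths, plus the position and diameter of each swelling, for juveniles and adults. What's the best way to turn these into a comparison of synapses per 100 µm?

Filled axons can have non-synaptic swellings, even large ones, as well as synapses on smooth stretches. That is reason to check your finch axons, and with labs reporting different results, there is no standard factor to borrow.

Multiply swelling density by p/s, the proportion of swellings bearing synapses divided by the proportion of presynaptic sites you see. Try widely different values at each age. If your conclusion changes, measure both by electron microscopy of the imaged axons. If it holds, or you lack access, present swelling density alongside the range you calculated.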